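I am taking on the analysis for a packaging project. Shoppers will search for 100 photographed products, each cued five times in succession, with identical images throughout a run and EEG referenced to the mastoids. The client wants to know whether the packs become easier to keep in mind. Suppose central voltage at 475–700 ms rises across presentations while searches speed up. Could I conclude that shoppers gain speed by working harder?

Differences in pack brightness can't explain such a trend, because the same images contribute at every presentation.

The weak link is going from "more positive" to "more activity". A difference between two readings can't reveal whether something positive was added or something negative withdrawn.

The effort story assumes a growing late positive component. Yet photographed objects can evoke a frontocentral negative slow wave in that interval, which recedes on repetition. Why they differ from simple shapes is unresolved, and the evidence is sparse, but it would produce exactly this rise. I could end up telling the client that perfectly good packs are taxing.

Before concluding anything, I need the waveforms at Fz, Cz and Pz and the late scalp map, all averaged over presentations. If they reveal a sustained frontocentral negativity, I will report the rise in signed Cz voltage as a reduction of that wave, without calling it a pure measure of effort. I will also score the N2 (200–250 ms) and N400 (350–450 ms) individually. Should the late effect share the N400's map and repetition pattern, I will say that it may be lingering familiarity.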